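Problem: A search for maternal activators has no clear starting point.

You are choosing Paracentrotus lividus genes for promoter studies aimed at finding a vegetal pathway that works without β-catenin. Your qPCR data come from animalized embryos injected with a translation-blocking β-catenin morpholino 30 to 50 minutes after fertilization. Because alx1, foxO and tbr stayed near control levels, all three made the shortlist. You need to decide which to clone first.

Likely cause: The shortlist reflects when you injected. These skeletogenic genes require β-catenin, but protein from approximately the first 20 minutes after fertilization can activate them almost normally by qPCR, even when the embryo becomes animalized. Morpholinos do not clear that protein.

Remedy: Postpone cloning. Deliver the morpholino to unfertilized eggs, then measure each candidate at about 10 and 15 hours against controls and later-injected siblings. Strike off every gene lost with the earlier block, and expect that to include all three. The siblings also test whether the window, estimated by photorelease, holds for your injections.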